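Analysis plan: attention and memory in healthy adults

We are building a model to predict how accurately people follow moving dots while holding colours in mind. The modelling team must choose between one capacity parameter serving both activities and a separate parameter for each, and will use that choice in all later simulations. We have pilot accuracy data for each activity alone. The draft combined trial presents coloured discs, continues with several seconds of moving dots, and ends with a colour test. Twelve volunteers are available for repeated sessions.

We will first replace the draft trial with one in which both tasks start together, both probes appear together, and only then is a single answer requested. Placing tracking inside the retention interval can push the whole cost onto memory, even with calibrated tasks and tracking reported first. The modellers could then wrongly give tracking its own capacity.

1. Each trial will open with about 1.2 seconds of coloured discs and ten black dots, five of them ringed as targets.
2. The rings will vanish and the discs will turn white, staying visible and stationary through several seconds of motion. All objects will remain at least 2.5 degrees apart.
3. When motion stops, one dot will be ringed and the colours restored. The dot will be a target on half the trials, and one colour will be new on half.
4. One randomly chosen question will follow, so that no earlier response can disrupt it.
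5. Single-task blocks will use identical displays, with instructions to ignore one set.

Because spare capacity hides costs, we will calibrate dot speed and memory set size individually beforehand, using about 50 broadly spaced and 50 near-threshold trials per task. We will aim for 70% correct, expecting practice to bring about 75%.

Each volunteer will supply roughly 250 responses per task under each load, single and dual. Individual logistic regressions will include task, load and their interaction. Each cost will be logit(single accuracy) − logit(dual accuracy), where logit(p) = ln[p/(1−p)]. We will confirm that baselines stayed below ceiling and that individuals match the group in direction.

Costs to both tasks will support a shared parameter, although the competition could lie in encoding. A one-sided cost will prompt a review of timing and priority before any claim of independence. Evidence for this design is limited, so the modellers will receive individual estimates with confidence intervals.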